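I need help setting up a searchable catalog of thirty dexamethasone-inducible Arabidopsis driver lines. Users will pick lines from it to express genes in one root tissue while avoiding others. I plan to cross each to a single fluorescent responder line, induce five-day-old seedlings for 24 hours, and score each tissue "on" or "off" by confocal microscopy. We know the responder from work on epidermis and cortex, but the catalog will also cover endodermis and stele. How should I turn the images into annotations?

Settle what "off" means first, because users will rely on it most. A dark stele could reflect an inactive driver or a responder that shows poorly there. In mice, one reporter leaves tagged olfactory mitral cells nearly invisible beside bright neighbors, perhaps through transgene silencing. Should your responder have a comparable gap, all thirty entries would inherit it, however many seedlings you scored.

1. Cross the responder to drivers known to be active in endodermis and stele. Use your planned induction and imaging conditions, and check every cell type and root zone you intend to annotate.
2. Wherever that control is weak, obtain a second responder that clearly labels those cells.
3. Retest the catalog lines with it, keeping seedling age, dexamethasone concentration and duration unchanged.
4. Enter "on" where either responder gives induced signal. Enter "off" only where neither does and one has passed its control in that tissue. Otherwise enter "not detected," naming the responder.

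Begin with the control crosses, and let only validated "off" entries feed the search for tissue-specific lines.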